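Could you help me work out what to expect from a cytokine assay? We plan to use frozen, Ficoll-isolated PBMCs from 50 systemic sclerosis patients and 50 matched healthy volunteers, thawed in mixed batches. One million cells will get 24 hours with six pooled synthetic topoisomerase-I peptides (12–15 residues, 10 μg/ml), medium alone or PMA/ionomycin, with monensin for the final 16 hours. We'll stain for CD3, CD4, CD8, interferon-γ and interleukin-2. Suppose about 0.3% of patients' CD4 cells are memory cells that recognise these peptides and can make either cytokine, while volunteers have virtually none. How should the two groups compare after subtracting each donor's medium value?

Peptides of 12–15 residues can load onto HLA class II on the monocytes and B cells in your PBMCs with little or no processing. Memory CD4 cells that recognise them begin making cytokine within a few hours. Your first eight hours allow presentation and activation, and monensin then retains interferon-γ and interleukin-2 for staining.

Medium alone does not control for simply adding peptide, so could a sequence-independent response distort the comparison? It would have to activate T cells at a frequency approaching 0.3%. Short synthetic peptides at 10 μg/ml are not general T cell mitogens, and a T cell normally needs its receptor engaged to respond to one. The volunteers also receive the same pool, so any general stimulation would appear in their wells too. To create a false group difference, it would have to act selectively on patients' cells, and nothing here suggests that. Mixed thawing batches likewise spread handling effects across both groups.

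Cell numbers are ample. If you acquire roughly 100,000–200,000 CD4 cells per well, 0.3% represents about 300–600 cells. Medium backgrounds are typically a few hundredths of a percent, so the response should be easy to resolve with 50 donors per group. Some specific cells will fail to respond after thawing or stain too dimly to count, which may bring the measured value somewhat below the true frequency. PMA/ionomycin should give large responses in both groups, confirming that the cells are functional.

After subtraction, patients should be clearly higher, with up to about 0.3% of CD4 cells positive for interferon-γ, interleukin-2 or both. Volunteers should cluster around zero, with some small negative values from counting noise.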